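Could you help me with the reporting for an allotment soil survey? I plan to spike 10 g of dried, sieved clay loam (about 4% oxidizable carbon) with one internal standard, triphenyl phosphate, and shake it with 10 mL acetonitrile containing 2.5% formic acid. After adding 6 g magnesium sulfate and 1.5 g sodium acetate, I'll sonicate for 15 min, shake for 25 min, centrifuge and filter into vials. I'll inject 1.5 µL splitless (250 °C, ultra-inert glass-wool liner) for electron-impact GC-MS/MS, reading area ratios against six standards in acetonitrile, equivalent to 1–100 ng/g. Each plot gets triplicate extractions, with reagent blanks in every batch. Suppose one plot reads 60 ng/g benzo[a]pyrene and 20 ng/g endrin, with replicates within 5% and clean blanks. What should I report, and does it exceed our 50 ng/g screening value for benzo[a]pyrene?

The comparison assumes that each analyte's response relative to triphenyl phosphate is the same in extract and solvent. With 4% carbon and no cleanup, considerable co-extracted material reaches the inlet, where it masks active sites and usually improves transfer. An inert liner reduces this effect without removing it. Triphenyl phosphate is itself prone to enhancement, so the ratio can undercorrect or overcorrect. A 20% upward bias would turn 50 into 60 ng/g, and errors of that size or larger are plausible.

Endrin can also rearrange to its aldehyde and ketone on hot glass wool, to different extents in standards and extracts. Acetate buffers the formic acid, making the inlet the greater concern.

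Finally, dry clay and organic matter retain aged benzo[a]pyrene more strongly than a fresh phosphate spike, biasing results low. Tight replicates and clean blanks reveal none of these errors.

Both compounds should be reported as detected, provided retention times and ion ratios match, with 60 and 20 ng/g labelled provisional. Exceedance cannot yet be established or excluded. Reanalysis needs matrix-matched calibration or standard addition, preferably with benzo[a]pyrene-d12 and labelled endrin added before extraction, an endrin breakdown check, and a certified soil to verify recovery.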